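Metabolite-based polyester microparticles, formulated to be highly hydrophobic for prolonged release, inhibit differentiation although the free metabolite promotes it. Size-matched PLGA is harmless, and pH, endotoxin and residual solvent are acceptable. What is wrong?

Most likely the problem is the diol used to make the polymer so hydrophobic. Water barely enters, so little metabolite emerges during the first few days, when cells commit to differentiation. Slow release alone would only remove the benefit, so actual inhibition suggests that cells are also encountering lipophilic diol and oligomers or accumulating persistent particles. In alpha-ketoglutarate polyesters, 1,10-decanediol can give particles that suppress osteoblast differentiation, while the better tolerated 1,8-octanediol gives particles that promote it. Other metabolites and cells may differ. PLGA matches the size, but not the surface or breakdown products, and may be engulfed far less.

The next possibility is that the hydrophobic surface is stripping something from the medium, such as dexamethasone or a growth factor. Less likely, uptake delivers too much metabolite inside the cell, or keeps supplying it at a stage when it is unhelpful.

To separate these, measure free metabolite release over two weeks at pH 7.4 and 5, and compare it with your effective soluble dose. Alongside, run one differentiation plate with particles at the current dose, a third and a tenth. Include particles plus free metabolite, the comonomer alone, and complete medium incubated with particles for 48 hours and then spun clear. Normalize to DNA so that cell loss doesn't pass for inhibition.

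Negligible release with harmless cleared medium points to particle burden, particularly if free metabolite fails to rescue. If the comonomer inhibits, replace it. A harmless result doesn't clear it, since engulfed particles may concentrate it inside cells. If cleared medium inhibits, add fresh inducers. Recovery indicates adsorption, which precoating with serum or extra inducer should reduce, while continued inhibition indicates leachables and calls for reprecipitation. Substantial release with a benefit at lower doses suggests simple overdosing.

I'd start reformulating now, choosing the diol for tolerability in your cells. Make two or three more hydrophilic versions, using a diol of four to eight carbons, octanediol first, and keep molecular weight around 5 to 12 kDa. Replacing 10 to 20 mol% of the diol with short PEG may help further, but is unlikely to rescue a poorly tolerated diol. Aim for particles of about 1 µm or smaller that release over one to three weeks, so less polymer delivers more metabolite, and titrate each size separately. If you need months of release, use a depot too large to engulf, above roughly 30 µm, and cover the first week with soluble metabolite.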